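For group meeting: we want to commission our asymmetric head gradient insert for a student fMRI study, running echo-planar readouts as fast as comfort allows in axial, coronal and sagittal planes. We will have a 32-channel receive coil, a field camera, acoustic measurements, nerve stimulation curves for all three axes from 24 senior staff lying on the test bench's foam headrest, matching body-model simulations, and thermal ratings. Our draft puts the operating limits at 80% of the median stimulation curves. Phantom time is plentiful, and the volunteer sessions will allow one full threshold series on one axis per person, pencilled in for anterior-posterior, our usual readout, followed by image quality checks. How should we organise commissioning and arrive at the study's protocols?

If there is a fast, comfortable protocol for each plane, our curves will locate it only if they describe a student lying in the scanner. Heating, noise and ghosting worry us less, since we can measure them directly with plentiful phantom time. The 80% rule needs care, because a median hides sensitive people, but our 24 individual curves can show how many would feel something at that level.

What we haven't established is that those curves transfer. They came from senior staff on a foam headrest, whereas students will lie in the 32-channel coil, which may change head height, tilt and how far the shoulders enter. In an asymmetric insert, a few centimetres could appreciably alter the electric fields in the face and shoulders, and differently for each axis. Younger people may also have lower thresholds. We can't be sure of the size or even the direction of the combined shift, and simulations matching the bench arrangement offer no independent reassurance.

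That makes spending every session on anterior-posterior risky. It can serve as the readout for axial and sagittal slices, but it is the slice direction for coronal ones. Coronal imaging needs a left-right or head-foot readout, so its limit would rest on the bench curves alone, and a correction borrowed from another axis could mislead us.

We'll do the thermal, acoustic and field-camera work first, then measure thresholds in student-aged volunteers positioned in the actual receive coil, using the echo-planar waveform. We'll split them between anterior-posterior and left-right, one series each, accepting less precision to cover both readouts. Axial and sagittal protocols will read anterior-posterior and coronal will read left-right, each capped at 80% of its new median or the existing limit, whichever is lower. The image checks will then confirm comfort with the complete sequences.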